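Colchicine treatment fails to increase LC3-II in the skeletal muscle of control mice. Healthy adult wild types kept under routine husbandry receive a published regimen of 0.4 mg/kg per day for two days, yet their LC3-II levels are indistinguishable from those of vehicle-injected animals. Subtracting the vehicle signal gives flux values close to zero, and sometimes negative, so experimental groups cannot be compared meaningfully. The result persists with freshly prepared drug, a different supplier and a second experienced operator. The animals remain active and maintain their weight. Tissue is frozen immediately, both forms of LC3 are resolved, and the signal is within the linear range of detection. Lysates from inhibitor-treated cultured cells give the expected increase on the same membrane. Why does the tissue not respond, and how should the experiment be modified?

The likeliest explanation is low basal flux. Feeding suppresses muscle autophagy through insulin and mTORC1, so freely fed mice may accumulate too little LC3-II to exceed the variation between animals. Negative values are then simply noise. This regimen usually works in fed mice, but not in every laboratory, and the reason is not established. The second possibility is an incomplete block in muscle, since the cultured cell control validates only detection. Less often, LC3-II is lost in the pellet, which can be checked by blotting that fraction in SDS buffer.

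A small pilot separates the main causes. Compare fed and fasted mice, each given vehicle or intraperitoneal colchicine, with about four per group. With explicit ethical approval and close monitoring, fast them for the final 24 hours of treatment in clean cages with water, inducing autophagy while clearance is blocked. Use the shortest fast that works, since 48 hours can cost about 20% of body weight. Collect a responsive fast muscle, such as tibialis anterior, at a fixed time of day, and confirm that phospho-S6 falls.

Accumulation only after fasting suggests low basal flux, and the groups should then be compared fasted, with the result reported as stimulated flux and basal flux as unresolved. No accumulation in either state points to the block. In that case, try leupeptin at about 40 mg/kg an hour or so before collection, or incubate paired EDL muscles in oxygenated buffer with and without 200 nM bafilomycin for two to three hours. Do not raise the colchicine dose, since 0.6 mg/kg can be lethal.

Analyse the final experiment by the interaction between group and inhibitor in a two-way ANOVA, instead of subtracting unpaired animals.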